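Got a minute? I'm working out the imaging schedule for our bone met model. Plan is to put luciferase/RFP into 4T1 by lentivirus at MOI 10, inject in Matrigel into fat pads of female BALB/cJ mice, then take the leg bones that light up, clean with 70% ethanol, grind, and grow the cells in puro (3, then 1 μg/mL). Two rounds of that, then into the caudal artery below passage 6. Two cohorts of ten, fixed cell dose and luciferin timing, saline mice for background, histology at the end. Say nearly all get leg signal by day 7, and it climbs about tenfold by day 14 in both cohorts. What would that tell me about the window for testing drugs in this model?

That reads as reliable take by day 7, followed by at least a week of measurable growth, with signal doubling roughly every two days.

The thing I'd wonder about is immunity to luciferase and RFP, since BALB/c mice can restrain or reject reporter-labelled 4T1. To spoil this window, though, it would have to make signals stall or fall during the second week, when T cells should already be active. Yours climb tenfold in both cohorts, and the line will already have survived two rounds in immunocompetent mice. Any milder immune pressure would be present in the vehicle arm too.

So days 7 to 14 are a workable window for testing drugs against established leg lesions, with your endpoint histology confirming that they're in bone. Image on day 7, randomise the positive mice by leg signal and start dosing, then image around day 10 or 11 and again on day 14. Compare each mouse's change in log signal between drug and vehicle groups, and use the spread in these two cohorts to set group sizes.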